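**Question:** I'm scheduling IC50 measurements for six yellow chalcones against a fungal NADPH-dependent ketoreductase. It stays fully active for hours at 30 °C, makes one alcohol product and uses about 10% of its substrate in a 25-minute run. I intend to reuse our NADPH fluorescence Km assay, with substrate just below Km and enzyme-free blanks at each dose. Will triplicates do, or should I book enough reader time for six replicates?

**Best answer:** Enzyme decay is the usual concern with long runs, but yours is stable for hours. Before counting wells, though, notice that you're inferring a small chemical change from a reporter exposed to the compounds under test. If they interfere with the reporting, you will record that as potency or the lack of it. Malaria screens have such a problem: doses toxic to liver cells can make a good drug look inactive, possibly because sick cells stop clearing the damaged parasites being counted.

Your reporter is NADPH, and chalcones generally absorb near its 340 nm excitation. When AKR1C3 slowly reduces etiocholanolone, the inhibitor indomethacin dims NADPH and blanks can fall faster than reactions. Activities come out negative or far above 100%, although the assay gives a good Km. I can only suspect this in your system, but it could scramble your ranking, and neither extra replicates nor an NADPH calibration at each dose would repair systematically negative rates.

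Spend your first day on a pilot with solvent alone and a middle and top dose of each compound. Record fluorescence, stop those wells with cold acetonitrile within the linear phase, add an internal standard and quantify the alcohol by chromatography and mass spectrometry. Keep fluorescence only if inhibited slopes clearly exceed their blanks and agree with the product. Otherwise, book the mass spectrometer and run stopped reactions in triplicate.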